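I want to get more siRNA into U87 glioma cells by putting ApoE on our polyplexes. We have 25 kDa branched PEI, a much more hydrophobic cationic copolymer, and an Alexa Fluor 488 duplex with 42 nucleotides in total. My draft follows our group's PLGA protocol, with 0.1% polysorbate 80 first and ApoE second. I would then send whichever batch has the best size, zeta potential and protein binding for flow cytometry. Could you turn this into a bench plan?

Drop the polysorbate and add ApoE straight to the polyplexes. The precoat anchors ApoE on solid particles like PLGA, but it can reduce polyplex uptake to the level of free siRNA. Your selection criteria would miss this, because inactive particles can remain small, uniform and positive while binding extra ApoE. A lower dose is no clear remedy, as it can destabilize PEI complexes.

1. Calculate polymer mass in pg as pmol siRNA × nucleotides per duplex × N/P ratio × mass per protonatable unit. For PEI at N/P 7, one well needs 50 × 42 × 7 × 43 pg, or 0.63 µg. Use the copolymer's own unit mass and working ratio for its batch.
2. Add polymer to siRNA in 10 mM HEPES, pH 7.2, and wait 30 minutes.
3. Add ApoE to 12.5 µg/mL and leave for one hour at room temperature. This concentration is unoptimized, so titrate it against uptake.
4. Give each well of a 24-well plate 50 pmol siRNA in serum-free medium for 24 hours. Include free siRNA and volume-matched uncoated polyplexes.
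5. Quench surface fluorescence with trypan blue, then run flow cytometry. Quenching matters most for the copolymer, which will tend to stick to cells.
6. Check binding on a separate batch by pelleting twice at 12,500 g for 10 minutes and running SDS-PAGE beside an ApoE standard.

Choose the winner by uptake and by knockdown with a targeting siRNA. Expect a small uptake gain with PEI, possibly without a Coomassie band or useful silencing. The hydrophobic polymer may gain half or more in uptake, with a more modest improvement in knockdown.

The evidence covers few materials, so let your own controls decide. If you still want a surfactant, first test its effect on uptake without ApoE. Before attributing any gain to receptors, check whether receptor-associated protein blocks it.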